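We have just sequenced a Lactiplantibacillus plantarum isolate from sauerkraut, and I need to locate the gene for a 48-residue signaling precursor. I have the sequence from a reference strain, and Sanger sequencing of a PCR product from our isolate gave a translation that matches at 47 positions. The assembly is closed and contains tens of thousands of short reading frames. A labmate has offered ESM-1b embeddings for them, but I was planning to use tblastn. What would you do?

A hasty answer would mistake this for a remote-homolog hunt and build an unnecessary embedding pipeline. When short, highly divergent peptides are sought genome-wide with averaged ESM-1b vectors, cosine can miss them, and unnormalized Manhattan distance is preferable. Reports on that are mixed, so it needs checking with known members. Your target, though, differs from its query by one residue, and alignment will readily find it. Run tblastn against the assembly with low-complexity filtering off, take the nearly identical full-length hit, confirm it against your Sanger read, and record its coordinates.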